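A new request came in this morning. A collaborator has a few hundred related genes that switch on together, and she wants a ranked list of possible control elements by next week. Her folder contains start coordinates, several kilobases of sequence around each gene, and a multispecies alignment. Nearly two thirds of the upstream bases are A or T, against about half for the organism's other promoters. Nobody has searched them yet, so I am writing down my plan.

Above all, I need to run discovery against both a local background and one made from every promoter in the species, then keep the union of the results. My habit would be to use just the local one. Here that would make short AT-rich sites look commonplace, and a real but mild excess could vanish among all the motifs being tried. Using just the broad model could lose different motifs. Masking the strongest hit is worth trying, but I cannot count on it to rescue the local run.

I will discard recent duplicates, start at 200 bases upstream, and hold all other settings constant.

The combined list will probably include compositional artifacts, so each entry then has to earn its rank. Does it beat 10,000 shuffles that retain dinucleotide counts? Is it more frequent beside the start site than in an equal window immediately upstream? Is it more conserved than the remaining promoter sequence? I will adjust for the number of candidates and look at positional plots before cutting any. No background is known to be best in general, so previously established sites will be my check.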